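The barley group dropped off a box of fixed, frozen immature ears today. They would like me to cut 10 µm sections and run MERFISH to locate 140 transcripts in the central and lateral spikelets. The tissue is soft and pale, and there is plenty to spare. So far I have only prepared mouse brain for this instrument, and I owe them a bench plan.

I should drop my habit of waiting for transparency. Wheat inflorescences give good data while still visible, probably because cell walls survive clearing. Barley may behave similarly, which I will check in a pilot with known markers. I will compare DAPI-channel autofluorescence at matched settings before and after photobleaching for 3–8 hours in 70% ethanol. Once hybridized and embedded, sections get one day of proteinase K clearing at 47 °C, then one to four enzyme-free days at 37 °C. On imaging day, persistent background means another 3 hours of bleaching before staining. Reduced background and distinct DAPI-stained nuclei will decide loading.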